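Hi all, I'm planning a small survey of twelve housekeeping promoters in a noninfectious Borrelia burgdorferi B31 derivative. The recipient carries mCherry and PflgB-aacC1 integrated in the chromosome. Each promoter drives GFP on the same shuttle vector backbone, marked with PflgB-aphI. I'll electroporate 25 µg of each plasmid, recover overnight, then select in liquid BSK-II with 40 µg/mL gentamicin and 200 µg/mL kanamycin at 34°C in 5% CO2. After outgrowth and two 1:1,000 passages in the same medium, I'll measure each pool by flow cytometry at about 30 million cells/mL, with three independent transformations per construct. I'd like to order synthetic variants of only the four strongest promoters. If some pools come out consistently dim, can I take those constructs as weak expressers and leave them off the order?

A dim pool could mean a weak promoter or cells that lack the reporter, so let's first ask whether untransformed cells could survive. Our recipient already makes an enzyme that modifies aminoglycosides, and if it also inactivated kanamycin, liquid selection would be in trouble. But AacC1 has a narrow substrate range and does not give useful kanamycin resistance, so these markers select independently. The CO2 lowers the medium's pH, which can weaken aminoglycosides, but 200 µg/mL kanamycin is a normal selective dose under these conditions. Two passages dilute nongrowing cells a millionfold. A spontaneous resistant mutant could take over a poor transformation, but we would hardly expect that three times for one construct.

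Next, PflgB sits on both the chromosome and the plasmid, and each test promoter presumably has a native copy, so we have offered some homology for recombination. Those short stretches should recombine rarely, though, and a replicating vector needs no integration to survive. The shared backbone should also keep copy number broadly comparable. Could a very strong promoter make GFP burdensome and favor broken reporters? It could, but GFP is generally well tolerated, and independent takeovers would tend to give mixed populations or disagreeing replicates.

Then we have the measurement itself. BSK-II contributes fluorescence and particles, but mCherry lets us pick out the spirochetes, and any background or spillover is shared across constructs. It could blur the weakest promoters without hiding the strongest. GFP needs oxygen to mature, but all pools share the same atmosphere, and harvesting at a matched density before stationary phase keeps their physiology comparable.

None of this gives us a good reason to distrust a reproducibly dim result. As we read the data, we should view the histograms beside the GFP-free recipient, so that a mixture of bright and negative cells isn't averaged into a weak score. I am confident we can treat consistently, uniformly dim pools as weak expressers under these conditions and leave them off the order.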